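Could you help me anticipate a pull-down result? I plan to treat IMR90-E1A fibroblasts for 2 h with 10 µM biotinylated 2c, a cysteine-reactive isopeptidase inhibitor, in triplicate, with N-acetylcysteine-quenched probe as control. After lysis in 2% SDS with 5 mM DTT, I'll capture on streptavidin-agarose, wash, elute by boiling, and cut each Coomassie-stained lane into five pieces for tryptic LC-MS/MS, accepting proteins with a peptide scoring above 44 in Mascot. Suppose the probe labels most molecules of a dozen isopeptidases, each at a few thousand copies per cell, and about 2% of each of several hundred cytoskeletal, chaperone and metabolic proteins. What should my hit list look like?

The mass spectrometer responds to the amount of each protein captured, whatever fraction of it was labelled. An isopeptidase at 3,000 copies per cell supplies at most 3,000 tagged molecules. A chaperone, metabolic enzyme or cytoskeletal protein at roughly one to ten million copies supplies 20,000 to 200,000 at 2% labelling, and actin supplies more. Several hundred such proteins contribute tens of millions of tagged molecules per cell, against about 36,000 for all twelve isopeptidases. The intended targets therefore make up roughly 0.1% of the captured molecules.

Ten million cells would contain about 50 fmol of each isopeptidase before losses, which is detectable in a clean sample. However, five gel slices leave each target among dozens of much more plentiful proteins, and data-dependent acquisition selects the strongest ions first. A fast modern instrument may recover some targets, but with few peptides. The quenched control will not remove the abundant proteins from the list, because their labelling is real cysteine chemistry that quenching also suppresses.

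Adduct loss is a further concern, since 2c is a Michael acceptor whose thiol adducts can reverse, particularly on heating with DTT before capture. The extent is uncertain, but it would push the scarce targets below detection first.

Expect a list dominated by actin, tubulins, heat-shock proteins and metabolic enzymes, potentially hundreds of entries, with the isopeptidases absent or appearing sporadically near the bottom. Endogenously biotinylated carboxylases should appear in both arms. Rank will not indicate the probe's preference, and absence will not exclude a target. To see the isopeptidases, lyse without heating and use immunoblots or targeted MS on input, unbound and eluted fractions, which can distinguish near-complete capture from 2% capture. Competition against a ubiquitin activity probe would independently test engagement of the deubiquitinases.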